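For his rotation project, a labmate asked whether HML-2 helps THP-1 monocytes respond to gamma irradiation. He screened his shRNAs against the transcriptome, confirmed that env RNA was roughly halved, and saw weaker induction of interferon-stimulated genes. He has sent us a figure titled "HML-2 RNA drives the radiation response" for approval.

That title needs another plate. Lowering HML-2 may also lower unrelated retroviral families, perhaps by reducing interferon or NF-κB stimulation of their promoters, which transcriptome screening would miss. The evidence is narrow, so he should test it directly.

He should quantify about five expressed families, however distant, starting with HERV9NC, HERV4 and HERVK3 if he lacks expression data. Each hairpin needs comparing with the non-targeting control, with and without irradiation. If others decrease, the title should credit several families reduced after HML-2 targeting. If confidence intervals exclude meaningful decreases, he can claim specificity among those measured.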